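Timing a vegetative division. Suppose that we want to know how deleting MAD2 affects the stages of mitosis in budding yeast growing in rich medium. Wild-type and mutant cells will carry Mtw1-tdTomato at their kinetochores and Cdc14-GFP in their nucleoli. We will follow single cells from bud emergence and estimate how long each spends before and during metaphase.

The natural first choice is to treat Cdc14 release as anaphase onset and compare total times. That relies on an order of events which can fail without Mad2. In meiosis I of the SK1 strain, mad1Δ and mad2Δ cells often release Cdc14 before their kinetochores split, whereas wild type and mad3Δ do not. They also travel slowly from prophase exit to splitting, a lag masked by their shorter overall time to release. There, bulk loss of Rec8 cohesin provides an anaphase marker for mad2Δ, although it requires validation in mad1Δ.

Neither effect is established in mitosis, so begin by testing the order. Take frames close enough together to resolve these faster events. For every cell, compute release time minus splitting time, and inspect the distribution for negative values. Measure bud emergence to splitting as a separate interval, and include mad3Δ to represent simple checkpoint loss.

Rec8 is meiotic, so compare release with sustained poleward movement of the kinetochores instead. Keep Cdc14 where release follows splitting and agrees with that movement, and otherwise score the movement itself.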